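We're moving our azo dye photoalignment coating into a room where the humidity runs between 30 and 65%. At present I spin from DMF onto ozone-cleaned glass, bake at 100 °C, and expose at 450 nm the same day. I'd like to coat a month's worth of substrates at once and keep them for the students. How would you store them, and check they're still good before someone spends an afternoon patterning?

I'd store them baked but unexposed, dry and dark. Put them in slide mailers while still slightly warm, and seal those in foil barrier bags with fresh desiccant and a humidity card, aiming below 10% RH. Pack one session's worth per bag and keep them at room temperature to avoid condensation. A nitrogen cabinet is handier if you have one. A month is plausible, but test the first batch weekly.

The coating step worries me more than storage. Dyes such as Brilliant Yellow can aggregate in humid air and then align poorly, and rebaking won't reliably rescue them. Spin below about 40% RH, or purge the spinner with nitrogen, use dry DMF, and bake immediately. Keep the exposure dry too, since an afternoon at 65% could undo your careful storage.

For the check, include a few offcuts in each bag. Reject any with haze or crystals, then give two your usual dose of uniformly polarized 450 nm light, sandwich them with spacers and fill with a room temperature nematic such as 5CB. Between crossed polarizers, you want even extinction matching a reference cell made on coating day. This takes about half an hour.

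If they need a noticeably longer exposure or look grainy, recoat and switch to weekly batches.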